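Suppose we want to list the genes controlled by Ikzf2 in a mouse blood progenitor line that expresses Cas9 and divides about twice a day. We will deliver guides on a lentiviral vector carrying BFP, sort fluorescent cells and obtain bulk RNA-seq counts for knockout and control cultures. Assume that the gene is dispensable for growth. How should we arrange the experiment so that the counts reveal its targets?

Begin with what goes into a library. BFP marks guide delivery, but half or fewer of the sorted alleles may carry frameshifts. Let f be the fraction of cells lacking functional protein, and r a target's expression in those cells relative to normal. With similar RNA content per cell:

Observed fold change = 1 − f + f × r.

For illustration, f = 0.4 and r = 0.5 give 0.8, so a halving appears as a 20% drop.

At first, f rises as editing proceeds and old protein disappears. Waiting a week seems to follow, but that assumes f stays high and r stays put. Functional cells could overtake the knockouts, or knockouts could compensate, moving r toward 1. Neither explanation is established. The loss of signal itself is known: for Gata3 in mouse Hoxb8-FL progenitors, a signature present on days 3–5 is gone from day 7. Labs report differing outcomes, so Ikzf2 needs its own check. Under either explanation, the procedure is the same.

1. Infect with three guides, plus non-targeting and safe-locus controls. Eight replicates per guide is a workable allowance for diluted effects.
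2. Sort and harvest on day 4, controls included. This choice matters most, and going much earlier risks leftover protein. An essential gene would need collecting before survival drops, with day 2 a workable option.
3. Blot for the protein. If edited cells still hold plenty, collect as soon as it is depleted.
4. Sort the same cultures again on any later day you hope to use, and deep-sequence the cut sites on both days.
5. Compare expression with same-day safe-locus controls, using adjusted P below 0.1 and absolute log2 fold change above 0.2.
6. If signal and frameshifts fall together, suspect overgrowth. If only signal falls, confirm protein loss before inferring compensation.

Build the Ikzf2 list from the early harvest unless the later response proves equally strong.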